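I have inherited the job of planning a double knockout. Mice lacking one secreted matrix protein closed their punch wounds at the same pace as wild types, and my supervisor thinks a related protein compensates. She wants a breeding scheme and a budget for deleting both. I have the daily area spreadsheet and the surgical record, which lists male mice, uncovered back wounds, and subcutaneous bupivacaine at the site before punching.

Compensation is an explanation for a missing phenotype, so first I should ask whether the phenotype is really missing. Local bupivacaine can impede early closure for days beyond its nerve block. If it takes away the wild types' head start, the curves will merge even though both groups had the same injection and still close on the usual day. Extra mice would just measure that misleading overlap more precisely.

Before committing to the cross, I need the single knockout tested without the drug.

1. I will run both genotypes with bupivacaine and with saline, randomised concurrently. The vet and I will choose other pain relief for every arm, bearing in mind that systemic analgesics can alter repair too.
2. For each wound, f(t) is the area on day t divided by the area on day 0. Summing [f(t) + f(t+1)]/2 over daily intervals gives the area under the curve. Days 0–5 get their own analysis.
3. Each mouse counts once. My contrast is (knockout − wild type) with saline minus (knockout − wild type) with drug, reported with its confidence interval. Pilot variance will set group sizes for that interaction.
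4. I will compare the two wild-type arms. A delay with bupivacaine, together with a reduced genotype gap, would point to masking.
5. I will check expression in our strain and try a second background before generalising, since wild types that make little protein may have little to lose.
6. If a deficit appears, I will attempt rescue by putting the protein on one wound and vehicle on its partner in the same knockout.

The evidence for masking is narrow and other labs' findings are mixed, so I must let our own saline arms decide. For now, the proposal will say that we detected no difference under local bupivacaine, that the drug could conceal one, and that the gene's contribution is unsettled. The double knockout budget will be conditional on the repeat.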